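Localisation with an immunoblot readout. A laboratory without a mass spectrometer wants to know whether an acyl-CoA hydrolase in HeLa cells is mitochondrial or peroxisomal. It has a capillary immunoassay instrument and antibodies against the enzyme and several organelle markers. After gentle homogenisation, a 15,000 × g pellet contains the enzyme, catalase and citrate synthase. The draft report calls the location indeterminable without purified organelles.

That verdict mistakes a shared pellet for a shared profile. Spin fresh homogenate in nine increasing steps to about 120,000 × g, retain the supernatant, and compare each antigen's proportions across all ten fractions. Mitochondria tend to sediment earlier, probably because they are larger. Resolution can exceed that of 8–18% equilibrium iodixanol, although heavier gradients cleanly band peroxisomes below mitochondria from prepelleted mouse liver. Include further markers, because peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion separate least. Support comes from a single human line and experience varies, so verify marker separation first.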